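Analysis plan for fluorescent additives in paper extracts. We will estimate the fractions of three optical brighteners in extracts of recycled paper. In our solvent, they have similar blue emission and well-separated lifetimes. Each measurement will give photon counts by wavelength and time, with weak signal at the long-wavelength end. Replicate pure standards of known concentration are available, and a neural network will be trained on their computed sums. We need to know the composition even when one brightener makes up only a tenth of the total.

The main decisions are how to scale the inputs and what to score against. With one scale factor per matrix, a network can perform almost perfectly on sums and still miss a minor component in real mixtures, probably because the intensity pattern across wavelengths misleads it. This failure and its correction are known from aqueous elastin, FAD and riboflavin on one spectrometer. For brighteners it is a risk that we will test directly.

1. We will correct the background, keep 10 ns from each decay's peak, and bin to 100 ps and 1.02 nm.
2. We will divide each standard by its concentration and form sums in fraction steps of 0.1 across all replicate combinations. Summing must precede channel scaling, so that relative brightness is represented correctly.
3. We will drop dim channels, choosing the cutoff from our own signal, and divide each remaining decay by its own maximum. Synthetic and measured matrices will be treated identically. This cancels any error that merely multiplies a channel's decay. It leaves distorted decay shapes uncorrected, discards spectral shape and amplifies noise at low counts.
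4. We will train four networks, using per-channel and whole-matrix scaling, each with and without dim channels.
5. We will score them on three to five real mixtures of known composition. One will contain a brightener at 10%, and another will have a different dominant brightener. Held-out sums will not decide the choice, since they cannot reveal how real mixtures depart from sums. Fitting the full matrix linearly is no safeguard, as it can fail similarly.
6. We will cross-check with brightness-corrected lifetime phasors, which are approximate but can expose a missed component, and confirm the winner on a fresh mixture.

If all four fail, we will check solvent, background and dye interactions, since quenching or energy transfer could make lifetimes unreliable, and then try remeasuring the standards. We will keep whole-matrix scaling if it recovers real mixtures across our working range. Otherwise we will use per-channel scaling without dim channels, once it passes these checks.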